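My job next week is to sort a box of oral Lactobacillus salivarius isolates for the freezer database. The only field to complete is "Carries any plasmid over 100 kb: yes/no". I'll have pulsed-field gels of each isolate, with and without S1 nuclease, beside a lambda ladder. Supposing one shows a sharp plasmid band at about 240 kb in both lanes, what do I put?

I'd have more work to do if I needed a number or a shape. A band like this can hold a second plasmid, a circle of similar size that leaves the well only after S1, and matching positions don't establish that anything is linear. But this field asks only whether a large plasmid is present. Bands give a sound minimum count, and one plasmid or two, linear or circular, leads to the same entry. I'll read the size against the ladder, put "yes", and move to the next isolate.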